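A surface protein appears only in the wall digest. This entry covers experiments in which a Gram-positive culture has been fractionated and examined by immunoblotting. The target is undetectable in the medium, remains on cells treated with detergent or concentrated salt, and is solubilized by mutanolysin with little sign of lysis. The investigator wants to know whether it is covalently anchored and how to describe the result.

**Possible causes.** The target may be covalently anchored, strongly bound or physically trapped. All three can resist washing and be freed by digestion, so the full pattern can appear in sortase-free cells. Lack of lysis does not distinguish them. Evidence on how often this happens is thin, and the checks below test it for your target.

**Main remedy.** Obtain a mutant with an inactivated sorting motif or with no remaining sortase genes. A housekeeping sortase knockout may be inadequate because a pilus sortase can still function. Add a target knockout to expose cross-reacting bands.

**Procedure.**

1. Harvest wild-type and mutant cultures in parallel, retaining their media.
2. Set up four independent cell aliquots per strain. Use buffer alone, 0.5% SDS (90 minutes, 25 °C), 1 M LiCl (one hour, 42 °C), and mutanolysin plus protease inhibitors in 0.5 M sucrose. Detergent and salt extract different proteins, so omit neither.
3. Multiply optical density by culture volume to obtain cell equivalents, and load the same amount throughout.
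4. Check that an established non-covalent wall protein is released by the washes. Otherwise, empty lanes could reflect failed extraction.
5. Examine every fraction for differences between strains, since the digest alone can conceal a partial shift.

**If the mutant loses target to the medium or washes.** Describe anchoring as dependent on sortase or on the motif. Considerable residual signal in the digest does not overturn this.

**If the strains are indistinguishable.** The assay is inconclusive. Assess retention on purified walls boiled in SDS, or use mass spectrometry to find the peptide joined to peptidoglycan. The bond is shown directly only by chemical analysis.

**If only wild-type data are available.** Report tight wall association compatible with sortase anchoring, and state that strong non-covalent attachment has not been ruled out. This restriction applies to protein that resists extraction. Material eluted from intact cells under mild conditions can reasonably be considered not covalently attached.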